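When you stage avian blood parasites in tissue sections, you would usually call a thick-walled Leucocytozoon structure full of cytomeres a megalomeront, and blame a missing central body (the enlarged host cell nucleus) on the plane of section. But parasites clustered inside a blood vessel can look much the same, because the vessel wall mimics a capsule.

On H&E, the mimic shows a thick eosinophilic wall around grape-like bodies of differing maturity, with no visible central body. Flat to cuboidal host cells line the wall and can hold tiny parasites. You may also see erythrocytes inside, or wall protrusions resembling vascular branches. In kidney, layers of cells positive for smooth muscle actin can surround the wall, identifying it as a vessel. In brain, that identification rests mainly on morphology. The contents look like separate meronts, although a fragmented megalomeront within a vessel isn't excluded.

This atypical pattern is known for lineage lSTAL5 in tawny owl brain and kidney, from very few birds and only a single kidney cluster. Whether it occurs in other hosts or lineages isn't established, so check the wall there too. Start with these steps before naming the stage.

1. In coinfections, hybridize separate sections with genus-specific probes, because Haemoproteus megalomeronts are also thick-walled and lack a central body. This is working if positive controls label and the structure reacts with one genus probe. Probes identify the parasite but not its stage.
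2. Stain an adjacent section for smooth muscle actin. Clone 1A4 works at 1:500 after retrieval in pH 6.0 citrate for 20 minutes at 97 °C. Normal vessels in the section should label if the stain is working. Read the structure's own wall and the cell layers encircling it, taking care not to score a neighboring capillary.
3. Look for a cellular lining, luminal erythrocytes and vascular branches. Agreement between these features and the stain supports a vessel. Read them together, because ruptured megalomeronts can also contain blood, and how true megalomeronts stain for actin isn't established.
4. Search further H&E levels for a central body, since a single section can miss it.

If you find a central body within one enlarged host cell, the usual call of megalomeront is still right. If a Leucocytozoon structure has actin-positive cells in or encircling its wall, has a lining, blood or branches, and encloses no central body, report an intravascular cluster consistent with meronts. Otherwise, describe what you see and leave the stage undetermined.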